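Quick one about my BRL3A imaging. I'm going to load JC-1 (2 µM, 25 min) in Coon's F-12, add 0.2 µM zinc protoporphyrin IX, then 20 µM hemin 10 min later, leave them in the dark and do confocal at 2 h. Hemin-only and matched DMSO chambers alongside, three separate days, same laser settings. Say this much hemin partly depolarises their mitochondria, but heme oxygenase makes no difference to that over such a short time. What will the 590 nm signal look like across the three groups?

JC-1 works best in cells that retain the dye and contain little else that absorbs or emits at its wavelengths. Its 590 nm signal then reflects aggregates formed in polarised mitochondria. Liver-derived cells can export some dye, but all three groups share the same cells and loading, so the more relevant departure is the addition of two porphyrins.

Zinc protoporphyrin itself emits near 590 nm and could make the inhibitor group look protected. To do so, it would have to rival the JC-1 signal. However, it is supplied at a tenth of the dye concentration, has a fluorescence yield of only a few percent, and absorbs much less strongly at the usual confocal lines than near 420 nm. Even allowing for cellular uptake, it should be faint beside JC-1 concentrated hundreds of times or more in mitochondria. Hemin absorbs some light too, but very little across a monolayer, and it is equal in both treated groups.

Zinc protoporphyrin could also injure mitochondria directly, mimicking an effect of blocked hemin breakdown. That is mainly a concern at micromolar concentrations or under sustained illumination. At 0.2 µM, it adds only 1% to the porphyrin load, and two hours in the dark followed by brief imaging should cause little extra damage.

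On the stated assumptions, the DMSO cells should show the brightest punctate 590 nm signal, while hemin alone and hemin plus zinc protoporphyrin should both be partly dimmed, to about the same degree. The red-to-green ratio should follow the same pattern. A chamber with zinc protoporphyrin but no JC-1 would confirm that its fluorescence is negligible at the chosen settings.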